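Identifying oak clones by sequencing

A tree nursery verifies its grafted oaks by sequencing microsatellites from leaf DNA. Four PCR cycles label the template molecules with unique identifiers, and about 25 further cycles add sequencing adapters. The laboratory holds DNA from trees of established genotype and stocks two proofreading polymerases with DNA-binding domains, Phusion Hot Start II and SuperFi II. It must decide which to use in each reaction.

Catalog specifications cannot settle this choice. Fidelity describes base substitutions, whereas the main artifact at microsatellites is stutter, the loss or gain of repeat units through strand slippage. Despite their similar design, SuperFi II can produce about twice the stutter of Phusion when used for labeling.

Choose the labeling enzyme first. Its few cycles can influence even raw reads more than the long adapter reaction does. An early slip can also take over a whole identifier family, so consensus lowers stutter by roughly two thirds while leaving the ratio between enzymes about the same.

Amplify the same single-tree DNAs with each candidate, using one adapter enzyme throughout. Confirm that enough reads map to the markers. For each locus, divide the reads one repeat shorter than the true allele by all assigned reads, then repeat with consensus sequences from families of at least three reads. Select the enzyme with less stutter and derive calling thresholds from its results.

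Phusion is a reasonable starting point, but the evidence is narrow and concerns four-base repeats. Other repeat lengths and new lots need their own measurements.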